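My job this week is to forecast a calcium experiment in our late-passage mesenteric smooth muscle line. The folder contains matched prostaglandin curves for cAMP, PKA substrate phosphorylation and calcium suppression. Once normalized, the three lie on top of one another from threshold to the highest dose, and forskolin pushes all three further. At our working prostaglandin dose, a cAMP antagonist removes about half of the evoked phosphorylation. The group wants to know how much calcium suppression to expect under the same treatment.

The straightforward estimate is that about half the suppression will go too. Is there a reason to distrust it? Predicting function from a blot goes wrong when the function has reserve of its own, for example when it needs just one small PKA pool that is already saturated. Bulk phosphorylation can then drop with no functional cost. In that case I would see calcium suppression level off while cAMP and phosphorylation were still climbing.

Here the curves coincide throughout, and forskolin produces more suppression along with more phosphorylation. The calcium response is still following the signal at our working dose, so it has no apparent surplus to absorb the inhibition. I can use the blot as my guide.

I will forecast a loss of roughly half and run the ordinary comparison, with vehicle, antagonist alone, prostaglandin alone and both together. I will keep the doses and pretreatment time used for the blot, repeat on independent cultures, and calculate the loss as 1 − (suppression with antagonist)/(suppression without it).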